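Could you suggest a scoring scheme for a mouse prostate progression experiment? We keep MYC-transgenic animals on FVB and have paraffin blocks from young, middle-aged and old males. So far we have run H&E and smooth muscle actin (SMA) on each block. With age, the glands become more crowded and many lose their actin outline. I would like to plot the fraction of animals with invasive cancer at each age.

In MYC-driven mouse prostate, the muscle sheath vanishes earlier than the basal cell layer. Many glands without an actin outline are therefore still in situ, and a curve based on SMA would rise too soon and too high.

Stain the next sections for p63 or keratin 5, checking that benign glands label. Wherever SMA fades, search the same border for flattened basal cells, and sort the lesions as follows.

- Prostatic intraepithelial neoplasia (PIN) has polarized atypical cells, open lumens and a mostly complete basal layer.
- Cribriform PIN bridges the lumen, keeps some basal cells and stays out of stroma.
- Apparent microinvasion sends small buds into stroma through SMA gaps. Note whether basal cells survive.
- Unequivocal carcinoma infiltrates and has no basal cells, as verified on a second level.

Look hardest around cribriform glands, where the buds originate. Their nuclei are milder than those of PIN, so hunting for big nucleoli can miss them.

Plot microinvasion and carcinoma as two curves. Until the new stains are read, label your counts as suspected invasion.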